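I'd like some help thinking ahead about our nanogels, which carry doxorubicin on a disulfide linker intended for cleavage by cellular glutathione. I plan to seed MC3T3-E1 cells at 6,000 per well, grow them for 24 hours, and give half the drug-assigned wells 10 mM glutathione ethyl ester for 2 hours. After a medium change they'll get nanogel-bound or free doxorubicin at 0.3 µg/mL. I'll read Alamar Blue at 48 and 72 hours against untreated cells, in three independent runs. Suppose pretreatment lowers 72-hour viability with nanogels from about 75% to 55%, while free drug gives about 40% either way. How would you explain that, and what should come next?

Let's start with the intended chain of events. The ester enters cells and becomes glutathione, more linker is cleaved, and more doxorubicin reaches the nucleus. Free drug needs no cleavage, so it gains nothing. Your pattern fits, but we should ask what else each step does.

Could the ester itself slow growth, perhaps through acidity or the ethanol released on hydrolysis? To take 75% to 55%, it would need to cut the signal by about 27%. That should also take free drug from 40% to about 29%, which we don't see. Glutathione protection could mask such a loss, but it would have to cancel it closely while failing to protect against released drug. That is unlikely to be the main explanation.

Next comes the medium change. Leaving roughly 1% behind gives 100 µM thiol against about 0.5 µM doxorubicin, so some linker could be cleaved outside cells. However, that thiol oxidises and exchanges with the medium's cystine over hours, while cells maintain millimolar glutathione. We'd expect a smaller contribution, though it depends on rinsing and on how readily the nanogels enter cells.

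Then we have Alamar Blue, which thiols can reduce directly. That would raise apparent viability, the opposite of our result, and little ester should remain after three days. Any lasting metabolic effect should also appear with free drug.

So our best explanation is that raising glutathione releases more active doxorubicin from the nanogels, with release or delivery still incomplete because 55% remains above 40%. Next, we'd add ester-only and empty-nanogel wells, with and without pretreatment, use pH-adjusted ester, rinse twice and normalise each arm to its own drug-free control. We'd then measure cellular glutathione and nuclear doxorubicin, and test whether medium from rinsed cells releases drug. A non-cleavable linker should abolish the pretreatment effect, while glutathione depletion with buthionine sulfoximine should reduce release.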